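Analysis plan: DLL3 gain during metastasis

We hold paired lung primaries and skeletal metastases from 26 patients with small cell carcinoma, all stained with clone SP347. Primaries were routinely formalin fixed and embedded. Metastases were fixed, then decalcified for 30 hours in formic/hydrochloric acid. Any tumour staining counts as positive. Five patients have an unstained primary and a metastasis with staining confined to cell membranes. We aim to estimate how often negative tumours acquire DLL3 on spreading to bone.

The five apparent gains will be classified as "indeterminate, possible decalcification artefact". Prolonged strong acid can give negative cells membranous SP347 staining, even after fixation, whereas genuine expression is typically granular and cytoplasmic. Because only the metastases received acid, processing alone could mimic acquisition.

1. Readers will record cytoplasmic and membranous staining separately in every specimen.
2. Membranous-only metastases will count as neither positive nor negative, regardless of extent, since acid may also have erased true signal. Granular cytoplasmic staining will count as positive.
3. Indeterminate and unstained metastases will be reassessed on undecalcified or validated, gently decalcified tumour, preferably from the same lesion. Restaining the original block will not qualify.
4. The gain rate will be positive metastases divided by resolved pairs, among patients with negative primaries. We will report unresolved pairs alongside it, with bounds treating them first as all negative and then as all positive.

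No correction factor will be applied. Evidence for the artefact is limited to cell lines, and its frequency in tissue is unknown.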